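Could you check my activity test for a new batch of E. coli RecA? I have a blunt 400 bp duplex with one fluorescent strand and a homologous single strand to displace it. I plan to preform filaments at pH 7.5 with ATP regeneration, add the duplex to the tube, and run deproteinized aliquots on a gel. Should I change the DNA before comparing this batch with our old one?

Keep your duplex and run the test as planned. Blunt ends become a problem when short targets are immobilized for force-free tethered bead assays, where exchange at pH 7.5 is rare without single-stranded tails. Your reaction takes place free in a tube, and blunt duplexes do react in bulk. Test both batches at equal protein concentration, include a no-RecA sample, and plot the fraction of label in the displaced-strand band against time. Compare the initial slopes and plateaus to judge the new batch.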